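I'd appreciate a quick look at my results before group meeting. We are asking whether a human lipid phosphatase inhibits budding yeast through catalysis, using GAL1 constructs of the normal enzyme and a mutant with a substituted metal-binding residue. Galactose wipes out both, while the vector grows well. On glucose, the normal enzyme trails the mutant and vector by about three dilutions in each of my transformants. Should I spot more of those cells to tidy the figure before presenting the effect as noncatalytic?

Only the active enzyme repeatedly trails on glucose, which supports catalytic dependence. GAL1 leak can supply enough potent enzyme to inhibit growth, whereas full induction can make even a crippled mutant inhibitory. Adding cells would hide your result. Grow fresh, independent transformants in selective glucose, match them at OD600 1.0, and spot fivefold dilutions on both sugars. Present glucose as the low-expression comparison, with k steps indicating roughly 5^k-fold. Residual activity remains unproven, so check whether a second active-site mutation restores galactose growth at similar protein levels.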